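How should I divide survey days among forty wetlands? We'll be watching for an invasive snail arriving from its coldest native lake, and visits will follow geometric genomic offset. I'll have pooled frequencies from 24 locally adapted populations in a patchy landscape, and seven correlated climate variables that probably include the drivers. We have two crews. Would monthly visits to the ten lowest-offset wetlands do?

Your schedule depends on distinguishing overlapping predictors with a small sample. Estimated together, such predictors get unstable coefficients, because many divisions of their shared effect fit equally well. With seven climate variables and 24 populations, that noise would probably exaggerate some offsets, leaving a vulnerable wetland looking safe and unvisited.

Before booking crews, fit a separate latent factor mixed model for each standardized variable. Despite double-counting, this can rank better than a joint fit, though field validation is lacking. Stack the effects as columns of B and calculate dᵀBᵀBd/L, where d holds the identically scaled lake-to-wetland differences and L counts SNPs. Repeat with each population omitted, and compare with squared environmental distance. Visit the consistently low-scoring wetlands monthly, and spread the remaining days over those that drift in and out of the ten.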